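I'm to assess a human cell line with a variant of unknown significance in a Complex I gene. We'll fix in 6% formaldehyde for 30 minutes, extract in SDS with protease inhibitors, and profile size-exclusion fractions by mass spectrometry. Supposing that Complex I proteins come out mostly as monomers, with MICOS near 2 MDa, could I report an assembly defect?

Proteolysis is the usual suspect for small species, but inhibitors and denaturing extraction make it unlikely.

What bothers me is using one survivor to certify everything else. Harsh processing takes whatever preservation has missed. In fixed rice leaves made transparent for imaging, one fluorescent protein persists while another fades, possibly through poor fixative penetration. MICOS could be my persistent marker, and I'd be blaming the variant for what SDS did.

So I couldn't report a defect. Ordinary Complex I, which projects into the matrix, is largely monomeric after this procedure, probably from too little crosslinking, although MICOS in the same membrane holds. I need a control for matrix-facing complexes, namely Complex I itself in cells without the variant. I'll separate both lines natively too, and claim a defect only if they differ under conditions that keep the control's complex whole.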